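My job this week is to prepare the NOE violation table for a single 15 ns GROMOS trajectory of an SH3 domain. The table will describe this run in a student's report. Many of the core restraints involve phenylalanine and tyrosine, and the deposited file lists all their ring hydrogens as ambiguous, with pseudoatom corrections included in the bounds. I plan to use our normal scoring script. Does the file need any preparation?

The ring hydrogens are already ambiguous in this file. I would worry if they were individually assigned, since swapped labels can let one aromatic residue produce a protein's largest violations. I would then inspect the ring and score it both ways. Here, exchanging labels changes nothing, and adding the corrections again would only loosen the bounds without reason.

For each restrained distance r, I'll calculate R = ⟨r^−3⟩^(−1/3) over the analyzed frames, sum the excesses above the bounds, and divide by the number of reported NOEs. I'll use the file as deposited.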